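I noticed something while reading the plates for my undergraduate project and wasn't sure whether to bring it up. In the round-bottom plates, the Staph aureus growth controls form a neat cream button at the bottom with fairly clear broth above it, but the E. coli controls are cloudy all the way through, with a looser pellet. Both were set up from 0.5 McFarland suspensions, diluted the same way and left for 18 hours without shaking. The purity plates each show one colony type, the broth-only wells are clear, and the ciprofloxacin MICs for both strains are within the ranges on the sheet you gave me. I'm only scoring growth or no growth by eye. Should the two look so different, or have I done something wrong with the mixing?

Yes, they should look different, and nothing here suggests a mixing problem. Staph aureus is non-motile and grows in clusters, so it settles into a neat button in an unshaken round-bottom well. Most E. coli strains swim and stay suspended, giving cloudy broth and a looser pellet. Your pure cultures, clear broth-only wells and in-range ciprofloxacin MICs all say the assay is working.

Carry on with the same setup, and read the plates like this:

1. Compare each well with the growth control for the same organism, using a broth-only well as your reference for no growth.
2. For Staph, look from underneath, because clear broth can sit above a definite button. The growth control should have a button at least 2 mm across or obvious cloudiness.
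3. For E. coli, count either haze or a pellet as growth. Faint haze is easiest to see against a dark background, with light from the side.
4. Record the MIC as the lowest concentration with no visible growth, bearing in mind that buttons often shrink just below it.

Try not to knock the plates before reading, as that can disturb the buttons. A photo of the two controls would be handy for your write-up, and this was a sensible thing to ask about.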